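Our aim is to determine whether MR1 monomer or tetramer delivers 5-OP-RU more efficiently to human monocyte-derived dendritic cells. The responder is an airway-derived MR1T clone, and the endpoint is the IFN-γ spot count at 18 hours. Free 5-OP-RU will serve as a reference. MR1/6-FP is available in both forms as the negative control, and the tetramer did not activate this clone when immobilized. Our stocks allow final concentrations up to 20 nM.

MR1/6-FP tetramer that is inactive when immobilized can activate an MR1T clone when dendritic cells receive it at high concentrations. Immobilized reagent measures direct recognition alone, while these cells take it up and can transfer its ligand to their own MR1. Presuming a zero control would therefore overstate specificity in the upper range. Support is limited to one clone, with no established mechanism, so we will characterize the effect in ours.

**Dosing.** Every agonist dilution, from 0.005 pM to 20 nM, will be tested with dendritic cells. Each protein dose will have a matching 6-FP well set.

**Control validation.** Baseline will come from dendritic cells and T cells in medium alone. Each 6-FP series will be plotted and checked against it dose by dose, with particular attention to the highest concentrations.

**Working concentration.** Single-dose experiments will use a point with a distinct, unsaturated agonist signal and a control at baseline. Cell line doses will not be borrowed, as they can be hundreds of times too high.

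**Potency.** Tetramer concentrations will be multiplied by four to give ligand equivalents, assuming full loading. We will fit y = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h denotes slope and EC50 the midpoint dose. An extra sum-of-squares F-test will compare shared and separate EC50 values across formats. Controls lacking a plateau will be described by where they first exceed baseline.

**Control activity.** An upturn will trigger tests with immobilized reagent, without presenting cells, and with anti-MR1 against isotype antibody. Blocking will cover the dose range because saturation can conceal its roughly thirtyfold displacement of the agonist curve.

**Transfer.** We will conclude that 5-OP-RU is transferred if MR1 knockout in presenting cells abolishes activation, wild-type MR1 restores it, and a presentation-defective mutant does not. Any claim that 6-FP itself is an agonist would require separate controls.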